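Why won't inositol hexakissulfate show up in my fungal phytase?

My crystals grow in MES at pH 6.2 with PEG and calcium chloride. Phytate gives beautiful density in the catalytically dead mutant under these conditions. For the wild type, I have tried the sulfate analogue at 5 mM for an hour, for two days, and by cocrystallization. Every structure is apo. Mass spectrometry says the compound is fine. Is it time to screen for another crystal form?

Keep your crystal form for now. The mutant shows that phytate binds at pH 6.2, but the analogue may need much more acid, possibly to protonate carboxylates beside its sulfates. Its IC50 can climb around a hundredfold over 2.5 units, and waiting longer won't fix that.

Measure IC50 from pH 6.2 down to about 2.5 without changing substrate concentration. With Km at each point, competitive inhibition gives Ki = IC50/(1 + [S]/Km).

Then transfer crystals to the most potent pH they tolerate, using strong buffer and as much inhibitor as stays dissolved. Should that be 3.0, mix fresh 0.6 M glycine at that pH with 9 mM inhibitor, 20% PEG 3350 and 20% glycerol, and allow 10–25 minutes at 16 °C. Freeze from an otherwise identical solution containing 22% PEG and 30% glycerol. Look for the complete ligand, including its axial sulfate, in an omit map.

The precedent is slim, and calcium could also be interfering. Assaying with and without it will help you separate the two effects.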